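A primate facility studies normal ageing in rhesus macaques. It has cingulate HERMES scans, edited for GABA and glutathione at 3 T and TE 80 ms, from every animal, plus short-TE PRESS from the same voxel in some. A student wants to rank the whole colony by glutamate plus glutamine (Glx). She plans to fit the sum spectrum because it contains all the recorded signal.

**Question 1. Why might her choice disappoint?**

In adult humans, sum-spectrum Glx usually has a larger between-subject coefficient of variation (CV) than Glx from the GABA difference spectrum, and it can depend on linewidth. Avoiding subtraction does not guarantee a steadier estimate, and both spectra use every transient. Her ranking could partly reflect shim quality.

**Question 2. Could she rescale either estimate to match PRESS?**

She could match the mean, but multiplication leaves every animal in the same order. In adult humans, neither estimate reliably preserves the PRESS order, and order is exactly what she needs.

**Question 3. What should she do?**

Human findings differ between laboratories and may not transfer to macaques, so she must test them. Blind to age, she should calculate each estimate's CV (SD/mean) and correlation with linewidth. In animals with both scans, she should calculate a consistency intraclass correlation against PRESS and a Spearman correlation controlling for linewidth. Unless consistency exceeds about 0.75, PRESS remains primary and the colony-wide ranking is exploratory.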